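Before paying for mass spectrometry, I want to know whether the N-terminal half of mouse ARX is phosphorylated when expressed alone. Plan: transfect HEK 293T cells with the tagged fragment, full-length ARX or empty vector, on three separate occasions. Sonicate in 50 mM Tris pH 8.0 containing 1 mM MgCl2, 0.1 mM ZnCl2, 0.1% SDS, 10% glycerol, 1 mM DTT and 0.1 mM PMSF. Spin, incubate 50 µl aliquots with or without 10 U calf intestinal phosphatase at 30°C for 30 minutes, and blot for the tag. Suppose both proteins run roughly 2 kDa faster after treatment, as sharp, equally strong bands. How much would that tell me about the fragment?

Let's follow a molecule of the fragment. It acquires whatever phosphates the 293T kinases give it, and then sonication releases it into dilute detergent. ATP is diluted and consumed, so substantial new phosphorylation is unlikely. Endogenous phosphatases could act during the spin and incubation, but they would shrink the difference between our lanes. Since we see a shift, the modification has survived. The added enzyme also has suitable pH, magnesium and zinc, and it is robust enough to work with this little SDS.

Now our molecule spends 30 minutes at 30°C with only modest protease protection. Could it be clipped? Lysate proteases are present in both aliquots, so we would need an activity introduced with the phosphatase. It would have to remove about 2 kDa from essentially every molecule of both proteins, spare the tag and then stop. With an N-terminal tag, that means matching cuts at two different C-termini. With a C-terminal tag, one shared N-terminal cut could do it, but complete, clean conversion would still be surprising. Stray proteolysis usually produces ladders, smears or lost signal, and we have sharp, equally strong bands.

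On the gel, our molecule's phosphates can alter SDS binding and slow it far more than their mass predicts. An apparent 2 kDa change is therefore quite ordinary for dephosphorylation.

So we have good evidence that the fragment is phosphorylated in 293T cells without needing the C-terminal half, and a complete shift suggests that most molecules carry phosphate. That justifies the mass spectrometry. We haven't learned how many sites there are, where they lie, or whether they match those in full-length ARX or in neurons. A lane with phosphatase plus inhibitor would be cheap confirmation, but the reading stands without it. For the mass spectrometry preparation, we should include phosphatase inhibitors to preserve the sites.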